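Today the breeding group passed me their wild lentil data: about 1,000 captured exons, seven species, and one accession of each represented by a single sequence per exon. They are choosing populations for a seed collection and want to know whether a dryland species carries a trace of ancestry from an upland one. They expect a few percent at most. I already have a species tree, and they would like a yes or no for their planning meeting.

My temptation is to give bpp three species, but with single sequences a signal this small can gain or lose decisive support when I change the species or the other gene flow in the model. Several agreeing triplets would not settle it.

So the seven-species runs go first, on the fixed tree, with loci randomly halved. I must also look for major exchanges elsewhere, including ancestral ones and those between sisters. Alongside different triplets, I'll build sets of about five that contain the lineages involved. Both the fives and the seven get fitted with and without those exchanges.

For each direction, I'll use a uniform prior on the introgression probability φ and compute B ≈ Prior(φ<0.01)/Posterior(φ<0.01), rechecking at 0.001. Above 100 is support, and 0.01 or below is rejection.

This instability rests on slim evidence, so I'll check by tabulating φ, intervals and B across every fit. The breeders get a yes only if support holds everywhere. If fits disagree, they get "unresolved", because the biggest analysis isn't automatically right.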